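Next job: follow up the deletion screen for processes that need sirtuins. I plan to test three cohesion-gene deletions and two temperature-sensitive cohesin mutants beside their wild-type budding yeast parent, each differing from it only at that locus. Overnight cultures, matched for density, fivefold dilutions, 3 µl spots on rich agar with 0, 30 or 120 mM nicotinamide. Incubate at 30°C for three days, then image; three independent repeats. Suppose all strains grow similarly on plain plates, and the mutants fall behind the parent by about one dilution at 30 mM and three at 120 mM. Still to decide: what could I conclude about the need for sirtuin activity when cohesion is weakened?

Spot assays rely on strains starting with comparable numbers of viable cells and growing adequately without the drug. That deserves a thought with temperature-sensitive cohesin mutants, since 30°C can be partly restrictive. However, a viability deficit big enough to mimic three fivefold dilutions would be obvious on your plain plates, and it would not increase with dose. Any mild impairment at 30°C simply supplies the weakened cohesion that you want to test.

Using nicotinamide as a sirtuin inhibitor also relies on enough of it remaining unchanged inside the cell. Yeast deamidates it through Pnc1 and recycles the resulting nicotinic acid into NAD+, so those products could in principle be responsible. For that, they would have to accumulate substantially and harm cohesion mutants selectively. NAD+ levels are regulated, surplus nicotinic acid can be exported, and the agar is a huge reservoir of inhibitor. Nicotinamide inhibits yeast sirtuins at low millimolar doses despite this pathway, so metabolism is an unlikely explanation.

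At 120 mM, effects on other targets are more plausible and could enlarge the gap, although the osmotic load is modest for yeast. But the defect is already present at 30 mM, in the range commonly used to inhibit Hst3 and Hst4, and it is shared by five different cohesion mutants. It also fits the known roles of Sir2 and of regulated H3K56 acetylation in cohesion and chromosome stability.

You could conclude that weakened cohesion makes yeast hypersensitive to nicotinamide in a dose-dependent way, by roughly 5-fold at 30 mM and 125-fold at 120 mM in spotting terms. That supports a greater need for sirtuin activity when cohesion is compromised, and the plan is sound for showing it. It does not identify the sirtuin or show that it acts directly on cohesin. Crossing the mutants to sir2Δ and hst3Δ hst4Δ strains would be the natural way to confirm and assign the requirement.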